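A faint line on a test strip looks at first like a call for more labelled antibody. From my reading, that can be backwards. If the same antibody also does the capturing, the labelled copies reach the target first and probably mask it, so adding more weakens the line.

I could misread transcript assembly scores too. A bottom grade suggests a wrong sequence, but an accurate one earns it when a longer sequence is awarded all its supporting reads. The common thread is logical: something finite has been claimed elsewhere, and the result looks like a defect.

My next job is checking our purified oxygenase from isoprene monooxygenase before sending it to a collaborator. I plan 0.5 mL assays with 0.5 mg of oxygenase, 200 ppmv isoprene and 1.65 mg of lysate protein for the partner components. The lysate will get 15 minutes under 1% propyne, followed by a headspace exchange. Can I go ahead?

My finite item is the pool of partners, equivalent to the target sites or the reads. The oxygenase resembles the labelled antibody, being necessary for a signal but harmful in excess, probably because it ties partners up. I could get a flat trace and needlessly repeat the purification.

With this enzyme, 0.25 mg per mg of lysate protein can already fail, and I am at 0.3. I'll start at 0.1 instead, meaning 165 µg, and bracket it with about 40, 80 and 330 µg. I'll also put the largest dose into mock-treated lysate, where a drop would indicate inhibition.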